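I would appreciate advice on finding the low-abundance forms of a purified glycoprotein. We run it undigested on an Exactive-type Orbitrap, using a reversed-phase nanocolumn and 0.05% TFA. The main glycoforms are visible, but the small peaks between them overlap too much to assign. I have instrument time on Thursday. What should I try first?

During electrospray, TFA can stay attached to protein ions, spreading each glycoform across masses 113.993 Da apart and burying minor species. Start Thursday with All Ion Fragmentation at minimum energy. It can shed most of that acid, whereas in-source CID may do nothing even at full voltage. For further cleanup, use 0.05% difluoroacetic acid alone, accepting some lost resolution. Simply lowering TFA leaves adducts. Evidence across instruments is sparse, so make paired on/off injections for each activation mode, checking adduct ratios and sialic acid loss.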